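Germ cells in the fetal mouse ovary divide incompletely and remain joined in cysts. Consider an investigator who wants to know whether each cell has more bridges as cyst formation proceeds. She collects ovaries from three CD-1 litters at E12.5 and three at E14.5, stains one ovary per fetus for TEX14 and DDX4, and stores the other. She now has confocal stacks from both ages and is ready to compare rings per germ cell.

The E12.5 samples predate the full loading of TEX14 onto bridges. At that age, about half of the bridges identifiable by RacGAP still lack it, whereas by E14.5 only about a tenth do. Her comparison can thus yield an almost twofold increase from an unchanged number of bridges per cell.

The remedy is to let one protein identify the bridge and the other describe its maturity. The stored ovaries are stained for RacGAP, TEX14 and DDX4 and optically sectioned at 0.5 µm or less. With TEX14 concealed, every RacGAP ring or bar lying between two germ cells is counted, after inspection in depth to exclude midbody remnants. This total, divided by the germ cells in the volume, is the value to compare between ages. Each bridge is then examined for TEX14, and the partly or wholly labeled proportion is reported separately. The proportions given above rest on limited evidence and should be measured afresh.

If restaining is impossible, the result must be called "TEX14-positive bridges," with a statement that maturation alone could explain a doubling.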